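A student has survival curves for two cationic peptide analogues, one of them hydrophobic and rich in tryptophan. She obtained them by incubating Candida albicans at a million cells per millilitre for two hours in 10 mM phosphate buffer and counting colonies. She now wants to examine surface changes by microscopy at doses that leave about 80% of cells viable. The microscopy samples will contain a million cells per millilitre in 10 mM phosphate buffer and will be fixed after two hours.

Most people would read each dose straight from its survival curve, and here that is correct.

To see why, write survival as S = f(c, m, n, t), where c is peptide concentration, m is the medium, n is cell density and t is exposure time. Salt weakens attraction to the cell surface, cell density affects the peptide available per cell, and time lets damage accumulate. A measured curve varies c while fixing the rest.

Moving to a dilute, day-long RPMI culture would change all three conditions. Each analogue would then need its own titration, since a salt-tolerant one might inhibit at its buffer killing concentration while a sensitive one needed tens of times more.

This student keeps m, n and t unchanged, and survival remains her endpoint. The function is the same, so the correction factor is one for both peptides.

She should find concentrations c1 and c2 whose survivals S1 and S2 bracket 0.8, then interpolate:

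log c = log c1 + [(S1 − 0.8)/(S1 − S2)] × log(c2/c1).

Plating an unfixed aliquot will confirm each dose.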